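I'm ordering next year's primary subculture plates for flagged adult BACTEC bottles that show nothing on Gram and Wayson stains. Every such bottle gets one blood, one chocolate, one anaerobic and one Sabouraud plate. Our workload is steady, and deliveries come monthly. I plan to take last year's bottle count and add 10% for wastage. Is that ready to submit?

Yes. Forecasts about samples that pass two similar screens do invite a question, because a weakness in both can enrich one type of case. With these stains, yeasts can make up about half of the missed isolates, so an order based on the usual bacterial mix could be badly wrong.

For that to hurt you, though, the quantity ordered would have to depend on which organisms are present. Your bottles each use the same four plates, whether they grow Candida, staphylococci or nothing. Yeasts may well be overrepresented, and the total won't change by a single plate. Order 1.1 times last year's bottle count for each medium.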